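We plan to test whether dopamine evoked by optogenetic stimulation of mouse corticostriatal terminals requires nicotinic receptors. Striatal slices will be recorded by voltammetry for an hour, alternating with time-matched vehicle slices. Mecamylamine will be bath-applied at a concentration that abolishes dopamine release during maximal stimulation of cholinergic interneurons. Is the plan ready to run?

Rundown is the obvious worry, but the vehicle slices account for it.

A subtler feature is that an inhibitor faces a powerful stimulus, so a little surviving activity might sustain a full response. Similarly, a poorly colonising Borrelia mutant can match its parent in immunodeficient mice, probably because both approach a ceiling. In awake mice, systemic mecamylamine can spare optogenetically evoked dopamine that local infusion cuts by about 60%, possibly because strong drive overcomes a partial block.

Such masking needs enough working receptors to carry the response. Here the drug reaches the tissue directly, at a concentration that even maximal cholinergic drive cannot overcome. Run the plan as written: record a stable baseline, wash in mecamylamine, and compare the percentage of the peak remaining with that in vehicle slices.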